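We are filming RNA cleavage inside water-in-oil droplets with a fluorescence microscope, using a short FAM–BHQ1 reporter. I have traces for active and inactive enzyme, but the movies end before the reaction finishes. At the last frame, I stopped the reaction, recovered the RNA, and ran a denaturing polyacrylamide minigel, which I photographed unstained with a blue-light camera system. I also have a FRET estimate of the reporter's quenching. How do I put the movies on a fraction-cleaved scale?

Intact FAM–BHQ1 reporter can glow over half as brightly as its product after denaturing PAGE, because most quenching can vanish during the run. Chemical alteration of BHQ1 is suspected, though unconfirmed. Your FRET estimate could therefore make cleavage look much too low.

Photograph equimolar uncut and completely cut reporter after an identical run, and divide the cut signal by the uncut signal to get your own factor, f. From your sample's background-corrected bands, calculate cut/(cut + f × uncut). Subtract the inactive trace from the active one, then scale the difference so its last frame equals that fraction.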